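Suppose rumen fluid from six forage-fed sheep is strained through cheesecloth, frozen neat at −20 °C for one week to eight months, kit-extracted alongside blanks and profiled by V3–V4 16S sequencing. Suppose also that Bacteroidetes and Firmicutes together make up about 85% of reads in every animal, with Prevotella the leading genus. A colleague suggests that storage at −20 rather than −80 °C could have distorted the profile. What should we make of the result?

A 16S profile depends on recovering short stretches of DNA, about 460 bases for V3–V4, and does not require living cells. At −20 °C, growth stops and nuclease activity is greatly slowed, so fragments of that size survive well for months. Freezing without cryoprotectant can rupture some cells, particularly Gram-negative ones, and may shift proportions somewhat if their released DNA is lost.

For storage to explain this result, however, it would have to turn minor groups into dominant ones. The likelier bias is against Gram-negative Bacteroidetes, including Prevotella, yet Prevotella still leads. The same pattern also appears in samples stored for one week and for eight months, which argues against progressive decay having produced it. Storage would deserve more attention if we were comparing small differences in the ratio of the two phyla.

The result can be accepted as it stands. The bacterial profile of these sheep's rumen fluid is dominated by Bacteroidetes and Firmicutes, at about 85% of reads, with Prevotella the leading genus, as is typical of forage-fed ruminants.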